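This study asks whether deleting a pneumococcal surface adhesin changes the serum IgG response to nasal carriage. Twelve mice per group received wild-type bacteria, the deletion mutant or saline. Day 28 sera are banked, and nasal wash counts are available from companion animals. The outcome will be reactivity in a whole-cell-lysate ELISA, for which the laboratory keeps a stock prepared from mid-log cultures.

**Antigens.** Every serum will be assayed on both biofilm and mid-log lysates. Carried pneumococci grow as biofilms, and the antibodies they induce tend to recognize broth cells less well. Our usual stock alone could make unequal groups look alike.

Both preparations will come from the wild type, once crystal violet staining confirms good biofilm formation. If formation is poor, we will add a strong former. Washed 24-hour adherent growth and broth cells at an optical density of 0.3–0.5 will be lysed identically, matched by BCA and stained gel, and coated at 2 µg/mL. Sera will be titrated around 1:1,000 to avoid saturation.

**Outcomes.** We will compare groups on each coating and calculate, for each mouse, (biofilm signal − background) / (broth signal − background). Ratios with denominators near zero will be flagged. Saline controls must remain low on both coatings.

**Interpretation.** We will report no detectable effect only if neither coating separates the groups. Any difference will be weighed against nasal counts, because exposure may be unequal. Evidence for the coating effect covers few strains, so no fixed correction will be applied.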